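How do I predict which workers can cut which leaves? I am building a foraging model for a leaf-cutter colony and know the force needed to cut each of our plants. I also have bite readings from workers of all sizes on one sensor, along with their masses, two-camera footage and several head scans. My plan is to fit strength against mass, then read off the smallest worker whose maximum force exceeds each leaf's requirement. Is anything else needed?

Bite force depends on how far the jaw is from its optimal opening, and that optimum can differ between small and large workers. Your readings may therefore understate maximum force unevenly, distorting every cutoff mass. Applying one force-angle curve can make matters worse, because it may boost small, wide-gaping workers that were already near their best while overlooking large ones that were not.

1. Add plate spacings within each size class. Try for at least eight ants within about 25% of each scanned specimen's mass. Extract joint axis, contact point and opening angle θ from the footage.

2. Divide readings by the cosine of the bite-to-sensor angle, multiply by the ratio of contact to tip out-lever (both perpendicular to the joint axis), and allow for varying sensor leverage.

3. For each scan, build F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo. Rotating the mandible geometrically supplies fibre length L, pennation φ and effective in-lever Li. V is muscle volume, Lo out-lever and Lopt optimal fibre length. For leaf-cutters, use σ = 1.16 MPa and β = 5.34.

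4. Estimate the angle where L = Lopt for each class separately, using nonlinear least squares. This step can decide which way your line tilts. Regress the estimates on mass, and merge them only if the data warrant it.

5. Express each curve as a fraction of its maximum, divide each standardised force by its fraction, and fit peak force = a·m^b.

6. For a leaf needing force R, the minimum mass is (R/a)^(1/b). Carry the fit's uncertainty through, and treat this as a lower bound, since ants may cut away from their optimum.

Before using the cutoffs, confirm that scatter falls, residuals are flat against angle, and the optimum's trend persists without poorly sampled classes. These checks show only internal consistency. The shift has been inferred in just one species, assuming maximal activation, negligible passive forces and size-independent σ and β. Measuring some individuals across gapes would test it directly.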